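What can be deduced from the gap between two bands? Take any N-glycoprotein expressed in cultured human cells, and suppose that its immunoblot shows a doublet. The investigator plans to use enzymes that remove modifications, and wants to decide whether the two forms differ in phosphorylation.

Bands merge when whatever separates them is removed. If that is phosphate, PNGase F leaves two bands. Phosphatase merges them only if it acts on the target and its effect is visible, which glycans or reaction conditions might prevent. Two negatives therefore cannot exclude phosphate, and such doublets can indeed survive each enzyme yet collapse with both.

The design thus needs four matched aliquots: untreated, phosphatase, PNGase F, and PNGase F followed by phosphatase. Blot all four together, and read merging confined to the last as suggesting phosphorylation.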